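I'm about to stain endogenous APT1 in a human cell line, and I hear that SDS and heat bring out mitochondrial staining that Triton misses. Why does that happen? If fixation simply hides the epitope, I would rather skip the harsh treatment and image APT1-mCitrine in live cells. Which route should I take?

The cause is unknown. Retrieval might uncover a masked epitope, but that has not been demonstrated. Either way, choose endogenous staining, because mCitrine itself gives APT1 a Golgi and plasma membrane pattern.

Since labs get different results, stain fixed control and APT1-depleted cells after either Triton or retrieval. Retrieval takes 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, followed by 95°C for 5 minutes. Keep Triton if depletion erases its signal, and take the retrieval route if it alone passes that test.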